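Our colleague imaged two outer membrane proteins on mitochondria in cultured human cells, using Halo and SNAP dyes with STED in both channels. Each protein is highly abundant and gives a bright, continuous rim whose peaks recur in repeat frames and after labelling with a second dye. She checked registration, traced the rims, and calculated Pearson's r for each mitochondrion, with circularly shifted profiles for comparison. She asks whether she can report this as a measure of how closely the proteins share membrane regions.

Profiles like these arise when dye binds a fraction of the tagged molecules and the microscope counts photons from each small stretch of membrane. When a stretch holds many labelled molecules, its brightness follows the local protein amount. When a protein is scarce, chance labelling and detection produce scattered dots and pull correlation towards zero. That is when the membrane marker should get Halo and STED while its partner is measured as a GFP fusion in confocal mode.

Here both proteins are abundant and both rims are densely labelled. Repeat frames show that photon noise is small, and the recurrence of peaks with a second dye addresses chance labelling, which repeat frames alone cannot do. Her two-colour STED analysis is appropriate, and moving one channel to confocal would only discard resolution.

She should report the distribution of coefficients together with the intensities and the shifted comparison. Stretches where mitochondria touch should be examined separately, because unresolved neighbouring membranes can inflate r. She can go ahead with the images she has.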